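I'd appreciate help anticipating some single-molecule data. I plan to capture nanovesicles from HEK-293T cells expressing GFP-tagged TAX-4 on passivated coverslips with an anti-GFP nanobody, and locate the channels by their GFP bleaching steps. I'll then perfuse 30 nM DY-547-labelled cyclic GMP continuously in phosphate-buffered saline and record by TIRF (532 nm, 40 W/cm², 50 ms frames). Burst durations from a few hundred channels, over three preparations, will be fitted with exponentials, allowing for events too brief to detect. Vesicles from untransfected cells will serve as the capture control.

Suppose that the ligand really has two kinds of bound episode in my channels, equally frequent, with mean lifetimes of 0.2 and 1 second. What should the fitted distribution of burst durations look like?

I'll picture one labelled cGMP molecule arriving. It spends most of its time in darkness, crosses the evanescent field too quickly to register as a spot, and receives sustained illumination only once bound. Perfusion keeps replacing its neighbours, so it almost certainly arrives unbleached, however long the recording has run. The earlier GFP bleaching damages the tag but should leave the binding site usable.

Once it binds, I wonder whether its dye could die before it leaves, especially without an oxygen scavenger. At 40 W/cm², I roughly estimate a few tens of thousands of excitations per second. A Cy3-like dye typically survives something like a hundred thousand to a million excitations, giving it several seconds to tens of seconds. Bleaching and unbinding rates add, so a ten-second bleaching lifetime would turn 0.2 and 1 second into about 0.196 and 0.91 seconds. Even five seconds gives 0.19 and 0.83. To halve the slow lifetime, bleaching would have to take only about one second, which seems unlikely at this intensity. Immobilised dye under the same illumination would supply the correction.

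My molecule might also leave before the camera registers it. A 50 ms cutoff loses about 22% of short episodes and 5% of long ones. That makes the detected mixture roughly 45:55, but the planned allowance for missed events handles this, and a 0.2-second lifetime still spans four frames.

I therefore expect two exponential components, with time constants near 0.2 seconds and slightly under 1 second, and roughly equal corrected event fractions. A semilog survival plot should show a steep initial fall bending into a shallower tail. If the fit reports probability-density amplitudes, the fast component will start about five times higher, because equal event numbers mean equal areas. Bleaching should trim the tail modestly while leaving both populations clearly resolved.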